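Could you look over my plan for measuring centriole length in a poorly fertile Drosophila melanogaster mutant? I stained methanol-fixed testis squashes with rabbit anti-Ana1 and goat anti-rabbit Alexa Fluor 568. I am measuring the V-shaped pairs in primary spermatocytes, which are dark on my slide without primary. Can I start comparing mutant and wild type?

Most goat and donkey IgG secondaries label the centriolar region of mature fly sperm with no primary present, which is why that stage calls for VHH or chicken IgY detection. Your measurements come from spermatocytes, where this binding has not been seen, and your blank control comes from the very stage you are scoring.

Keep the goat secondary and go ahead. Acquire z-stacks of both genotypes with identical settings, trace each centriole end to end with the genotype hidden, and compare cells of matching maturity from several males.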